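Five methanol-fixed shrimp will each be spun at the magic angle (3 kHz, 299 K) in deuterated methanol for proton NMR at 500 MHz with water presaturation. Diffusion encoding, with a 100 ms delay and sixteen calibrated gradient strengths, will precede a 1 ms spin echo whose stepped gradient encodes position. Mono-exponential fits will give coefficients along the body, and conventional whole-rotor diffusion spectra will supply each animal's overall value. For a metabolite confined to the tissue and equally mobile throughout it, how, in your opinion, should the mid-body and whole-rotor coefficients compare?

Let's write down what each measurement averages. The whole-rotor decay is the sum of the decays from every position containing our metabolite. If it is confined to tissue and has one mobility, every slice contributes the same exponential, and their sum has that same decay constant. The surrounding solvent contributes nothing to its peak, and differences in concentration change only the amplitudes.

Now we ask whether position encoding adds diffusion weighting. The echo lasts 1 ms against a 100 ms diffusion delay. With a rough coefficient of 5 × 10⁻¹⁰ m²/s, molecules move about 1 µm during the echo and 10 µm during the delay, both far below a likely slice width. The extra attenuation is tiny, and because it is the same at all sixteen diffusion strengths, it goes into the intercept along with the relaxation loss.

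Next we consider spinning, which could make bulk movement look like diffusion. The gradient normally lies along the rotor axis, so rotation does not change the encoded coordinate. At 3 kHz, our delays also span whole numbers of turns, 300 and three. Stirring of free methanol matters little for a tissue-confined signal, and any specimen vibration would affect both measurements.

Finally, the gradient may weaken towards the ends of the coil. Apparent diffusion scales with its square, so a 5% shortfall in the signal-weighted gradient would put the whole-rotor value about 10% below the central one. However, the ends also tend to be detected less efficiently, which limits their weight. We would expect a modest offset at most, and a uniform reference sample would reveal it.

So we should expect the mid-body and whole-rotor coefficients to agree within experimental error in each shrimp, with a ratio close to one and perhaps a slightly higher mid-body value.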